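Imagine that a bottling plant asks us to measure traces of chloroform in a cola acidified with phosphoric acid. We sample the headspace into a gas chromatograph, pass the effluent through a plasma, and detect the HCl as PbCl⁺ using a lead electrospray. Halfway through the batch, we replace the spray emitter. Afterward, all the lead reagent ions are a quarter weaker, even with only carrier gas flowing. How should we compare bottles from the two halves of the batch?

We simply divide each blank-corrected peak by the reagent ion total and calibrate that ratio, checking a standard on the new emitter.

You would distrust this approach if phosphorus entered the plasma. Lead would then form PbH₂PO₄⁺, which probably still ionizes HCl, so the missing reagent ions would exaggerate the lost response. But remember that we sampled the headspace. Phosphoric acid is nonvolatile and stays in the vial. Our new emitter just delivers fewer ions, giving proportionally less product, so we multiply the later signals by four thirds.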